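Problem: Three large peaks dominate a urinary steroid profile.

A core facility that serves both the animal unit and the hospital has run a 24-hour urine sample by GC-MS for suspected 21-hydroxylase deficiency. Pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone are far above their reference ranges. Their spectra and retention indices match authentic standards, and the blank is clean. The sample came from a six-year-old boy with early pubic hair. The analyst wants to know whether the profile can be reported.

A hasty rejection of this panel would discard a valid result. Human markers mislead in deficient mice, whose adult adrenals lack CYP17A1. Their accumulated progesterone is extensively hydroxylated, so the urinary marker for both sexes is tetrahydroprogesterone with three extra hydroxyls, while tetrahydrocorticosterone helps only in females. This sample came from a child. His adrenals express CYP17A1, so the block raises 17-hydroxyprogesterone and produces exactly the metabolites observed. Report the profile as consistent with 21-hydroxylase deficiency, using the usual ranges for his age and sex.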